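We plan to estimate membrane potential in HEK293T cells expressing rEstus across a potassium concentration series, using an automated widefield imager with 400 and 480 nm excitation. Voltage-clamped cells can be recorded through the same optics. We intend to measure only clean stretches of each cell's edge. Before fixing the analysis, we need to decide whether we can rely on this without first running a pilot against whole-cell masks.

Yes, we can proceed without a pilot. These cells contain internal spots that are bright at 400 nm but faint or invisible at 480 nm. Whole-cell masks include them, lowering F480/F400 and giving overly depolarized estimates against a membrane-based calibration. Edge measurement has not been proven more accurate, but it leaves the spots out whatever they are, which makes it a workable default.

We will review each traced edge at both wavelengths and reject segments that touch a spot or lack clear membrane labeling. The same retained pixels will supply both terms of R = (F480 − background480)/(F400 − background400). Background will receive particular care at 400 nm, where the sensor signal is weak and overlaps autofluorescence.

The clamped cells will be processed identically and fitted with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. At each potassium concentration, we will flag ratios close to either plateau and report the remainder as V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].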